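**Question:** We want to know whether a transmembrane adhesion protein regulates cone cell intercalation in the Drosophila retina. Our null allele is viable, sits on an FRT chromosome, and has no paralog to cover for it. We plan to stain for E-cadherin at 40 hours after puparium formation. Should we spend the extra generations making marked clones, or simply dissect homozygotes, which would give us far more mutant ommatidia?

**Best answer:** The homozygote changes every participant in a contest at once. When junctions compete, which one survives probably depends on relative adhesion, so weakening them all can leave the winner unchanged.

Here the contest is between the old anterior-posterior cone cell contact and the new polar-equatorial one. Homozygotes could complete the exchange and persuade you to drop a real regulator. Roughest can mislead in just this way, although for your protein that is only a suspicion. A clean null and plenty of ommatidia won't settle it.

Make the clones, because a protein acting through differences between neighbors may show its influence only when particular cells lack it. Keep them small, and genotype all four cone cells and both surrounding primary pigment cells in each ommatidium. Sort clusters by whether the mutant cells lose contact, gain contact or surround the group, and by whether one or both of the pair are mutant. Report the defective fraction for each class separately, beside fully wild-type clusters from the same retinas and some homozygotes carrying the same allele.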